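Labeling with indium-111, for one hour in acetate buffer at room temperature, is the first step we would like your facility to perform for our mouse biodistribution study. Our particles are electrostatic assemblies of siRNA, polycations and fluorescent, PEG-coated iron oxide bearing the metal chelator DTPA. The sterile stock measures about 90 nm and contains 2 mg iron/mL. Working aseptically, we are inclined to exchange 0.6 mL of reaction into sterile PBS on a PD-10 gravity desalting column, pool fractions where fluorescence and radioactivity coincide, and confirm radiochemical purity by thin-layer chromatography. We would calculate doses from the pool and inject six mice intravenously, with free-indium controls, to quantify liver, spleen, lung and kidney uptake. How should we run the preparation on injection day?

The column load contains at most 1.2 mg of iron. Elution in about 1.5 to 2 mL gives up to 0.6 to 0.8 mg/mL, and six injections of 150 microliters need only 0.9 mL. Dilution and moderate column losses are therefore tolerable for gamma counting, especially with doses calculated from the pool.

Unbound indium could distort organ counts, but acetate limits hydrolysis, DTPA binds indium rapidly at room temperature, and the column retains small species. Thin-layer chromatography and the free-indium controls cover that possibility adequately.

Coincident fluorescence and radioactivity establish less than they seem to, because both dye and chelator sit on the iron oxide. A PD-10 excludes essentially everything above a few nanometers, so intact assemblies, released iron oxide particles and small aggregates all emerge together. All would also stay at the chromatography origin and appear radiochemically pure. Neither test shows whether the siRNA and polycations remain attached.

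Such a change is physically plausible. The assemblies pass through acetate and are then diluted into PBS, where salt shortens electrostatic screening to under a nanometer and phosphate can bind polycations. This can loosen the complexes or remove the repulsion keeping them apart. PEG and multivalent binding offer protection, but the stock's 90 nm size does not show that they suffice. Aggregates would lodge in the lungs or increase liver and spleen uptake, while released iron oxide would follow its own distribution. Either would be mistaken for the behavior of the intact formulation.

Nothing between the column and the syringe would remove a clump once it formed, so the preparation needs a remedy as well as a test. The 90 nm size offers one, since it lies well below the pores of a 0.22 µm filter.

Reasoning stops short of showing that this step is needed or tolerated. Measurements on such assemblies indicate that desalting into PBS can create a micron-sized population, and that a PVDF membrane removes it at a cost of about a fifth of the sample. How widely this holds across formulations is uncertain.

The facility should therefore label, desalt, pool and filter through sterile 0.22 µm PVDF, then confirm purity and set injection volumes from the activity and fluorescence measured in the filtrate. In a nonradioactive trial beforehand, light scattering should show one filtered population with a polydispersity index below about 0.3, and a gel should show free siRNA only after heparin is added. This will probably give an injectable preparation, though the benefit to the organ measurements is inferred.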